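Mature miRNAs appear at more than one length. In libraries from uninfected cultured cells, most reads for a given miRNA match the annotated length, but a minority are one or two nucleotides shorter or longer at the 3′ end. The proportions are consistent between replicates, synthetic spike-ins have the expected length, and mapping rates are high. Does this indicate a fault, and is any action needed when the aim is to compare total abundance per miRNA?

This is normal and needs no corrective action. These are 3′ isomiRs, produced by slightly variable Drosha and Dicer cleavage and by later trimming or tailing, usually with U or A. Your correctly sized spike-ins and consistent replicates argue against a technical fault.

For total abundance, just make sure your counting includes them.

- Sum reads for each mature miRNA, allowing about two or three nucleotides of variation at the 3′ end, including untemplated additions. Both miRge3.0 and sRNAbench handle this.
- Keep the 5p and 3p arms separate, since they have different targets.
- Apply the same rules to every sample, and give the summed raw counts to DESeq2 or edgeR.

Counting only exact matches to the annotation could make a change in tailing look like a change in expression.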